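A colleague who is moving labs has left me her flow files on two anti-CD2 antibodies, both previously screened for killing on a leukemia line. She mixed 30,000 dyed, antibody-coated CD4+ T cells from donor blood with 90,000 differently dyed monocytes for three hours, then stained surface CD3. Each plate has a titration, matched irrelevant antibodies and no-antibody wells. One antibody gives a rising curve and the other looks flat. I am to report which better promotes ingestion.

Data like these arise when a monocyte grips antibody on a coated cell, encloses the cell and acquires its dye. Attached cells and nibbled fragments can also produce two-color events, so the controls matter.

A flat curve can mislead when the target is a large line such as CEM-NKr. Monocytes may fail to engulf it however good the antibody is, probably because of its size. Findings on that differ among labs, and anyone using such a line should check it against primary cells. Here, though, the line was used only for the killing screen. Her uptake targets were blood T cells, which are smaller than monocytes and are what I would have picked. I can analyze the files in the ordinary way.

1. I'll select the monocytes by their dye, using the same gate across each plate.
2. I'll place the threshold for T-cell dye using the no-antibody wells.
3. I'll count as positive only those monocytes that carry T-cell dye and lack surface CD3, since exposed CD3 points to a target on the outside.
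4. At each concentration, I'll calculate specific uptake as the percent positive with test antibody minus the percent positive with its irrelevant match. I'll also make sure that this background is low and steady.
5. I'll plot the corrected values against dose, keeping donors separate, and compare the antibodies at equal concentrations with the spread of the replicates shown.
6. If she saved fixed cells, I'll image a few to distinguish whole targets from fragments. Otherwise I'll note that flow alone cannot fully separate them.

If the difference survives these steps, I'll report that the first antibody promotes uptake and that the second shows none detectable at these doses and this time point. There is no reason to repeat the work with another target.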